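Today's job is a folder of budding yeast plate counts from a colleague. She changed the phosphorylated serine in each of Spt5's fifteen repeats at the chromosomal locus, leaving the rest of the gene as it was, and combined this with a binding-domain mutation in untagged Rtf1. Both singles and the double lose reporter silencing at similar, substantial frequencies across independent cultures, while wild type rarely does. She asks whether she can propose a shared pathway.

Anyone would start by asking whether the double is worse than the stronger single, and I see no reason to do otherwise. I would hesitate if the substitutions had been built on a cut-down array. Missing repeats count as another mutation and can change the interaction even when their control looks normal. But she changed only the serines and kept every repeat, so this experiment is already at native length and nothing needs rebuilding.

I will calculate a frequency for each culture and estimate a and b for the two singles. With so little background, epistasis puts the double near max(a, b), and independence puts it near a + b − ab. Her substantial frequencies should help separate those predictions, though I still need intervals across cultures.

If the double agrees with the first prediction and falls clearly below the second, I will tell her that the data support a shared pathway. That would also fit the known binding of Rtf1 to phosphorylated Spt5. If the interval covers both, I will ask for more cultures.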